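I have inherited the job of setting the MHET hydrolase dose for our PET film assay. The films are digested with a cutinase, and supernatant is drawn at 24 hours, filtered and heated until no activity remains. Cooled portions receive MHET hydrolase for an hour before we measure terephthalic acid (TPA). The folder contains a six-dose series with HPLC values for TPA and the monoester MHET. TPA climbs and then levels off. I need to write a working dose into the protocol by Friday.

These numbers come from two consecutive reactions: the cutinase releases soluble products from the film, and then the second enzyme turns the collected MHET into TPA. How much film dissolved is settled when the sample is drawn.

Do I need a two-day dose comparison? I would if both enzymes worked on the film together. Free MHET hydrolase can then hold back depolymerization even at low doses and repay that only once MHET would have become inhibitory. Day one can show purer product but lower conversion, with a middle dose winning around day two. Labs disagree on how general this is, so I would test it over time if we ever merged the steps.

But our samples are filtered and inactivated before dosing. The added enzyme never meets film or working cutinase, and I can read the plateau in the ordinary way.

I will calculate MHET removal as one minus the ratio of remaining MHET to MHET in the undosed portion. Then I will take the lowest dose giving essentially complete removal, add a modest margin, and verify it on our most concentrated sample.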